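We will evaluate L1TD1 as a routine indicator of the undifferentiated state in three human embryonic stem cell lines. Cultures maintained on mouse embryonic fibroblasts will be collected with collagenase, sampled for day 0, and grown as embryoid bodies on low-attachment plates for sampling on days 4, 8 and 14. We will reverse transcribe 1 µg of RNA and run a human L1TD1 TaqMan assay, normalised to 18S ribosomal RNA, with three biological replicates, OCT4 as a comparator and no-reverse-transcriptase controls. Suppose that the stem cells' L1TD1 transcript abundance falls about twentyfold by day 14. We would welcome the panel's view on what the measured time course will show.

The design compares each line with its own starting culture, includes OCT4 as a benchmark and controls for genomic DNA. One question is whether feeders carried into the day 0 sample, and then lost in suspension, could create an apparent decline. For that to happen, they would have to supply most of the starting L1TD1 signal. They are mouse fibroblasts, which should express little of this pluripotency-associated gene, and the assay targets the human sequence. Collagenase collection also favours intact colonies and leaves many feeders behind.

Residual feeders will contribute some 18S RNA, which slightly lowers normalised L1TD1 at day 0 and so understates the decline. Even if they supplied a fifth of the starting RNA, a twentyfold fall would read as roughly sixteenfold, which would not alter the interpretation.

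The panel therefore expects the time course to show the real downregulation, with L1TD1 highest at day 0 and falling, broadly alongside OCT4, to about 5% of its starting level by day 14, a shift of a little over four normalised cycles.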